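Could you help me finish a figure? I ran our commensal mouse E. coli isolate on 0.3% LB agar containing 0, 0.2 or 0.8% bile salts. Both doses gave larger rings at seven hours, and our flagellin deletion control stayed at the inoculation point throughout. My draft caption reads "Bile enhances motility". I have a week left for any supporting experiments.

That caption may credit the bacteria for a change in the plates. Bile can soften this agar at doses as low as 0.1%, and your mutant could stay put regardless. The bias has no established size, so start by comparing bead sinking in unused plates.

Then raise mid-log cultures with and without bile, rinse gently, and transfer at once to identical unsupplemented plates. Take early readings. Any difference now reflects the cells, but finding none could mean they recovered. Finally, track swimmers still in their respective broths, and base your caption chiefly on that.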